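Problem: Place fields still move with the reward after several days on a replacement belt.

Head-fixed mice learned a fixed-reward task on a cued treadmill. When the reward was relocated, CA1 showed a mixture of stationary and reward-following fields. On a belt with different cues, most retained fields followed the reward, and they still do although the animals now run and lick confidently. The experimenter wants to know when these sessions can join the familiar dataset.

Cause: Such data can arise because an animal meets its second environment already knowing the task. CA1 may then anchor mainly to the goal and keep doing so once the cues are well known. A simple familiar-versus-novel contrast cannot separate this from novelty, because order changes along with familiarity.

Remedy: Keep the two belts as separate conditions, however practiced the mice become.

1. Take the baseline only from sessions before the replacement belt appeared. Going back may not restore it.
2. Train until the lap counts match. This is the decisive step.
3. Record 100 laps, shift the reward half a belt, and record another 100.
4. Compare each mouse's goal-referenced, space-referenced and intermediate fractions at baseline, first exposure and matched training. Recovery favors novelty, and persistence favors history.
5. Retest controls that never changed belts, since time and repeated reward moves could contribute.

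Limits: The persistent bias rests on sparse tactile-belt evidence and may not be permanent. Other setups can show only modest goal gains, for unknown reasons, so confirm it on your rig.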